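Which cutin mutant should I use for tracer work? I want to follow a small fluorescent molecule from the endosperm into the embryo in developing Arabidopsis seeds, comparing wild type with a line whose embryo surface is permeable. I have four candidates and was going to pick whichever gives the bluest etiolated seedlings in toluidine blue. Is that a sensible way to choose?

Choose by staining the embryos. Blue seedlings can come from a cutin mutant whose fully expanded, immature embryos look about like wild type, so your ranking might select a line with no demonstrable leak inside the seed.

Dissect embryos at that stage from every candidate, wild type and leaky ale1-4. Confirm equal development, since normal embryos admit progressively less dye from mid torpedo. Submerge them for one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween-20 and rinse five times. Provided the controls behave, take forward a candidate whose undamaged embryos clearly outstain wild type.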